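## Missing RXR can hide coactivator recruitment

When you use a mammalian two-hybrid assay to compare ligand-driven coactivator recruitment to a nuclear receptor that partners with RXR, consider whether the cells need added RXR. It is easily left out because Gal4 supplies the DNA binding, but for the FXR ligand-binding domain in HeLa cells, it changes the answer.

Without added RXR, even the potent agonist obeticholic acid induces no apparent signal between VP16–FXR and a Gal4–PGC-1α fragment. An SRC1 peptide responds weakly to obeticholic acid and shows no response to the weaker agonists chenodeoxycholic acid and lithocholic acid. With cotransfected RXR, the PGC-1α signal appears, and all three bile acids give an SRC1 signal at 10 μM. Omitting RXR can therefore make ligands look inactive even though they work when it is added.

## Why RXR might matter despite Gal4

One possible explanation is that dimerization with RXR strengthens FXR's binding of ligand or coactivator. Alternatively, added RXR may itself bind the coactivator and help bridge it to FXR. Either way, read the signal as recruitment in the presence of RXR.

## Adding RXR and checking the response

Cotransfect RXR with 5 ng of each hybrid plasmid and 50 ng pG5luc reporter per well of a 96-well plate. Use RXR fused to neither Gal4 nor VP16, and titrate to the lowest effective dose. A starting guess, borrowed from transactivation assays, is 5 ng.

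On one plate, run vehicle, a strong agonist and a weaker agonist with and without RXR at equal total DNA, comparing baselines as well as fold changes. Include empty VP16 vector with RXR. An FXR-dependent response that appears only with RXR means your setup needs it.

Don't assume that the requirement carries over to higher ligand doses, other cell lines, other coactivators, full-length FXR or other RXR partners. Run this check first.

## When to leave RXR out

Added RXR is unnecessary if responses are similar without it. Cells may still supply their own RXR, so use purified protein to ask what FXR binds on its own. The weak SRC1 response to obeticholic acid without added RXR is enough to reveal defects in FXR mutants. Added RXR may hide some of those defects, so test mutants both ways.

Before concluding that a ligand cannot recruit a coactivator to FXR in cells, repeat the assay with RXR. If an FXR-dependent response appears, keep RXR at a fixed dose throughout your ligand comparison.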